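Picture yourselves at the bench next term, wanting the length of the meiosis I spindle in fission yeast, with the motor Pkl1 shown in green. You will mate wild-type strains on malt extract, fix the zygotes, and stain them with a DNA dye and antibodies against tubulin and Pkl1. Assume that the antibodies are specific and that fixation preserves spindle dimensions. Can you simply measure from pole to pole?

These images arise in two stages: the living cell builds its spindle, and you add the colour after fixation. That order settles the question.

When fission yeast has to divide using Pkl1 fused to three GFPs, meiosis I metaphase runs long and its spindle is short, despite normal growth and spore counts. Such strains need comparing with untagged cells, phase by phase.

Your cells, however, use their native motor, and an antibody applied afterwards cannot change how it worked. Stage the zygotes by their DNA, measure pole to pole, and report the lengths.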